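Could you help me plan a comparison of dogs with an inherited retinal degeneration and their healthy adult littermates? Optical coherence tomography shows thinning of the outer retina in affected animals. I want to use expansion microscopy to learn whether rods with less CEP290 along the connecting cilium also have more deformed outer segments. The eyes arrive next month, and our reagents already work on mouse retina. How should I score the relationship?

Most people would fix for 15 minutes in 4% paraformaldehyde (PFA), as for mice, and start scoring. However, that preparation deforms even healthy dog outer segments while sparing the cilium, so you could mistake processing damage for disease.

Give both groups of eyecups 3 hours in 4% PFA followed by 24 hours in 2% PFA. Then punch, isolate the neural retina, anchor and gel. Denature in SDS at 95°C for the full 90 minutes. You should get better outer segments with about the usual fourfold expansion, and CEP290 should stay in place.

Examine the healthy littermates first. Their rhodopsin and cone arrestin outlines should resemble those in unexpanded sections, without added breaks or ballooning. Once they pass, score outer segment shape and CEP290 coverage in the same rods, blind to genotype, and treat each dog as the replicate.

Labeling may not be equally bright under different fixation schedules, so keep briefly fixed samples out of the comparison. Confirm deformities in unexpanded affected tissue too, since diseased cells may tolerate processing differently.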